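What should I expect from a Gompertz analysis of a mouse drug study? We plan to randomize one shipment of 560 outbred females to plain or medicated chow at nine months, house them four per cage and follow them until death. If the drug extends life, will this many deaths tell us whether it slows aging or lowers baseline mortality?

Best answer: All your evidence of precision will come from inside one run. Internal checks cannot see whatever the run holds constant, so conclusions look safer than they are. Chemists meet this when a calculation passes its own diagnostic, yet another method gives a molecular ring a different magnetic classification, for reasons still unsettled.

Your constant is the cohort. Expect intervals that understate the uncertainty, around a label that could err either way. This is probably partly because the fitted slope and baseline compensate for each other, so extra early deaths among treated mice resemble slower aging.

The division of benefit between those parameters can change sharply in another cohort, even when it is highly significant and the hazard ratio repeats. Lead with survival curves and the Cox hazard ratio. Give baseline hazard and mortality doubling time together, as descriptions of these mice. Classify the drug only if an independent cohort, fitted separately, shows effects of similar direction and size.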